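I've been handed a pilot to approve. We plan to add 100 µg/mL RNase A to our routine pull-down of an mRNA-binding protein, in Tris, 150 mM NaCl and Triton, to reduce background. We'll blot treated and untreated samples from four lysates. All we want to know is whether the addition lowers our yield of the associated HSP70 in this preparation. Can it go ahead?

An enzyme is acting on a bulky complex, and anything tucked inside may survive simply by being out of reach. Some mRNA-protein particles keep their RNA-bridged partners under exactly these conditions, probably because they're tightly packed. To call HSP70 RNA-independent, I'd need digestions at 450 and 600 mM as well, each with its own control.

We aren't asking what holds it, though. If HSP70 stays on through sheltered RNA, we recover it just as surely as if it touched the bait. If it comes off, we've lost yield. Either way, the buffer we'll actually use gives the answer, and nothing seen at higher salt could change it.

I'll approve the pilot unchanged, and report HSP70 recovery with and without RNase at 150 mM.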